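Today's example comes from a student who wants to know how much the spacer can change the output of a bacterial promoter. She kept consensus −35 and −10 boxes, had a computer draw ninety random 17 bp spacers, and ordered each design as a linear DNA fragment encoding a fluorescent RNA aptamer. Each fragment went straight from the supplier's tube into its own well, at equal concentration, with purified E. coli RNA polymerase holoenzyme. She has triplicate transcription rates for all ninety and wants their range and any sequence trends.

Before we summarize these rates, ask what a sequence had to get through to be measured. When promoters this close to optimal are cloned in bacteria, most variants can fail to yield a colony, even with a weak ribosome binding site. The remainder then show too low a maximum and can be rich in motifs that dampen transcription. In that setting, you would compare colony yield and sequence composition with low-activity and promoterless libraries.

But look at where her DNA went. It passed from the tube to purified polymerase, and all ninety designs gave a measurement. No cell had to survive carrying any of them, so those control libraries have nothing to detect.

She can therefore do the ordinary analysis. She should subtract the no-template background, average the replicates, and report the median, spread and observed range. Then she can plot rate against a few features chosen beforehand, such as spacer GC content. Ninety draws may miss rare extremes, as any sample may, but they fairly represent random spacers under her reaction conditions.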